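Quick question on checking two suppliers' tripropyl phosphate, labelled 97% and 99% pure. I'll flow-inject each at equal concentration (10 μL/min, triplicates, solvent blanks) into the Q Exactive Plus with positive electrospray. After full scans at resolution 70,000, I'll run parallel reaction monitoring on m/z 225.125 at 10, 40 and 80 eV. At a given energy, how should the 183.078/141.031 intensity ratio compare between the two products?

Protonated tripropyl phosphate fragments by successive losses of propene, going from 225.125 to 183.078, then 141.031, and finally protonated phosphoric acid at 98.984. How far it travels down that sequence depends on the collision conditions. A 2% difference in purity barely changes the amount of precursor, and that would scale both fragments together anyway.

Protonated triethyl phosphate has the same formula as the 183.078 fragment, so could it inflate the ratio in the less pure bottle? It could contribute to that peak in the full scan. In parallel reaction monitoring, though, the quadrupole selects a narrow window around 225.125 before fragmentation. An ion 42 units lighter is rejected and never reaches the collision cell.

Both products therefore supply the same precursor under the same conditions. The ratio should fall as the energy rises, and by 80 eV both peaks may be weak and noisy because 98.984 dominates. At any given energy, the 183.078/141.031 ratio should be the same for the two products, within replicate scatter.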